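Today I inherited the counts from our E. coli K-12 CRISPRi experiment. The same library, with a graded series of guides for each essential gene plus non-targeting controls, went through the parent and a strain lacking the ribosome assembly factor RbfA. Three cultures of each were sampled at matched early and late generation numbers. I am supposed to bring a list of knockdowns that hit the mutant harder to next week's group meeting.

The standard ranking uses the area between fitness curves, but that dilutes any difference confined to a narrow range of strengths. This matters here because some translation genes may tolerate very little repression even in the parent. If the mutant tolerates still less, medium and strong guides will flatten both strains, and only the feeblest will tell them apart.

So I need the intercepts too. I'll fit normalized log2 fold change against strength, scaled 0 to 1, using a sigmoid whose midpoint can go negative. I mustn't pin the intercept to zero or throw out uniformly depleted genes.

For every gene I'll take mutant minus parent twice, once averaged over the curve and once at zero strength. Both get paired bootstrap intervals that include culture variation, with one false discovery correction over all tests. Anything significantly negative on either goes on my list, labelled by score.

One mispredicted guide could fake an intercept difference, so I'll look for several well-counted weak guides that agree. Where everything has bottomed out in both strains, I'll try the early samples.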